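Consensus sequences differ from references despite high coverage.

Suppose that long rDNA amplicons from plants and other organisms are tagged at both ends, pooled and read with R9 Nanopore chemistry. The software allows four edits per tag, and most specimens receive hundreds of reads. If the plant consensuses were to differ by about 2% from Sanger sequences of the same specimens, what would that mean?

The usual response is to blame noisy reads and gather more of them, perhaps by relaxing tag matching further, but relaxed matching can itself produce this result. Four edits mixes taxa within samples even when both tags are 15 bases long and at least ten apart. For Peperomia in a broad pool, expect mean consensus error near 2% at four edits and near 0.2% at two, probably because foreign reads corrupt the consensus. Other tags, pools and software may behave differently, so confirm the diagnosis on your existing data.

1. Demultiplex the run at two, three and four edits per tag, always requiring both tags.
2. Filter every set alike. For amplicons of around 4 kb, keep reads with quality above 13 and length above 3 kb.
3. At each setting, calculate the share of reads assigned to tag pairs you never used or to the wrong taxon. Foreign taxa that stay common at two edits may be co-amplified mites, fungi or food plants.
4. Build consensuses from the same number of reads at each setting, and compare them with the Sanger sequences. Equal depth separates the effect of matching from the effect of coverage.
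5. Stay below the setting where misassignment or error jumps. With the tags described above, use two edits, or three if it passes this check. Two retains about a third as many reads as four, and three recovers roughly 70% more than two.
6. With the threshold fixed, repeatedly subsample a few well-covered specimens at several depths and plot their error. The curve may flatten at about 50 reads, or only after several hundred or more.

Rebuild all the consensuses at the stricter setting. Require at least 30 filtered reads, aim for 100 or more, and send specimens back for further sequencing if they fall short of the depth you need.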